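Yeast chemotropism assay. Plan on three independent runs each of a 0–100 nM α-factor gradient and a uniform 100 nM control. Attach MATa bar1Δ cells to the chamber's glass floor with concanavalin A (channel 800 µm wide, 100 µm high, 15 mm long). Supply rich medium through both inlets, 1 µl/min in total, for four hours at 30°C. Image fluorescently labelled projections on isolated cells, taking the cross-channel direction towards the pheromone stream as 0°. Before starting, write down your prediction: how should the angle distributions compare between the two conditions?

Prediction: projection angles in the gradient should form a broad peak around 0°, while those in uniform 100 nM α-factor should be spread roughly evenly around the circle. The mean cosine should be positive in each gradient run and near zero in the controls.

In a gradient, unequal occupancy of the Ste2 receptor biases the polarity site towards the pheromone. Alignment should be best on the lower-concentration side of the mixing zone and weaker towards 100 nM, where receptors approach saturation. In uniform pheromone, cells use their default site near the previous bud site, which points randomly because they settle in random orientations.

Could the flow steer projections along the channel? The mean speed is about 0.2 mm/s, giving a floor shear stress of roughly 0.01 Pa and a drag of a few piconewtons per cell. That is far too little to bend the growth of an anchored, walled cell. Flow could also sweep a pheromone-depleted zone downstream, but these cells secrete no Bar1 protease, are scored in isolation, and are resupplied by diffusion across a cell's width in well under a second. Flow should therefore add no appreciable bias. It is also identical in the control and runs at ±90°, so it could not create a peak at 0°.

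Plot both angle histograms and compare mean cosines using the three runs as replicates. A bias towards 0° confined to the gradient indicates chemotropism.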